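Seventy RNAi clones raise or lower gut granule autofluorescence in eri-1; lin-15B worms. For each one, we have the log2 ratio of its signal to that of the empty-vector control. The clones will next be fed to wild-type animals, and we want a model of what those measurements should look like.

A measured effect combines contributions from the tissues silenced. As an untested sketch, write E = g(d) + n(r), where g and n are gut and neuronal contributions at depletions d and r.

Wild type lowers d and brings r near zero. If n opposed and outweighed g, E flips. It can also flip if g changes sign with depth. Proportional shrinkage allows neither.

Therefore, predict many weakened hits plus a few reversals, possibly large. Replicate those with confidence intervals on opposite sides of zero. Dilute their RNAi bacteria in the enhanced strain, where recovering the wild-type sign suggests depth. Otherwise, silence gut and neurons separately.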